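How much of a result can arise during preparation? I've been reading about droplet sequencing, where extra magnesium improves RNA recovery but adds background to maps of accessible DNA. Probably a leftover tagging enzyme revives and cuts DNA that was originally packed away.

Then there are carboxylase assays in hot extract, where the product breaks down so fast that investigators may find only the acid it releases. In both, continuing chemistry seems to supply something that wasn't originally there.

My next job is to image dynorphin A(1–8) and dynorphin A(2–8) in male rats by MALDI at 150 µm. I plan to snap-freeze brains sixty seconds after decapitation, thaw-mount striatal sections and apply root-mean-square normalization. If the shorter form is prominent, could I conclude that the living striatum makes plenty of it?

I too would be measuring a product without having ended the reaction, which inflates it at its parent's expense. Peptidases are my leftover enzyme, and the shorter dynorphin is my released acid. I could mistake cleavage after death for processing in life.

Freezing at sixty seconds doesn't prevent this. I need to heat the fresh, whole brain in a conductive stabilizer at 95 °C, starting within that minute and freezing once the cycle ends. The small voids won't matter at 150 µm. I'll check that the parent rises and the fragment falls relative to snap-frozen controls, and interpret only the heated brains' ratios.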